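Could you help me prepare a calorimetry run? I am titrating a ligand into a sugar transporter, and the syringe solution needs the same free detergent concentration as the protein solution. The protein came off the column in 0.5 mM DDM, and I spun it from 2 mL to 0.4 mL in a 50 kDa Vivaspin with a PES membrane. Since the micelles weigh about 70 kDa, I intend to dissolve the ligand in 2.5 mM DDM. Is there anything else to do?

Plan on about 0.5 mM instead. Micelle mass does not predict retention, which depends on the device and starting concentration. Dilute DDM passes almost freely through your 50 kDa polyethersulfone (PES) unit, although it accumulates on 50 kDa regenerated cellulose or 30 kDa PES.

Calculate free detergent as initial × [1 + cf × (n − 1)], where n is the fold concentration. The empirical factor cf is near zero for your device and roughly 0.6 for the other two. These estimates have little replication and abundant protein may increase retention, so assay a buffer-only spin and your sample before titrating.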